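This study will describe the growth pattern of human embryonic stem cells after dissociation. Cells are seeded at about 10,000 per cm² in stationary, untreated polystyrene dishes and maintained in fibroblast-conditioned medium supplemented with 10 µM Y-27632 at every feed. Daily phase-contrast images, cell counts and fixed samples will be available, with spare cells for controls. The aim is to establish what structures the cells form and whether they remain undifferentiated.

The working prediction is attached, mostly separate, self-renewing cells. An analysis of floating aggregates would miss most of this population. Sustained ROCK inhibition weakens myosin II-dependent junctions and, in conditioned medium, also allows attachment to uncoated plastic by an unresolved mechanism.

1. Define groups by surface, medium and dose jointly. Do not pool inhibitor-treated dishes, because the controls have different expected outcomes.

| Control | Expectation |
|---|---|
| Untreated plastic, conditioned medium, no inhibitor | Most cells fail to attach. |
| Untreated plastic, mTeSR, 10 µM | Cells fail to attach. |
| Matrigel, conditioned medium, 10 µM | Colonies persist. |

2. Acquire the primary images at the dish surface on days 2–3. Look for compact cells with large nuclei. Analyze day 5 separately, since rising local density produces small clusters.

3. Stain for Oct3/4 and E-cadherin. Score about 50–100 cells in at least five areas, in three independent experiments.

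4. Calculate the cell contact index as the number of Oct3/4-positive cells with linear E-cadherin at shared borders divided by all Oct3/4-positive cells. A value well below the colony control supports dispersal. Total E-cadherin is unsuitable as an endpoint because it can remain constant while junctions vanish.

5. Passage every 3–4 days with inhibitor present and track counts. Allow a little over 30 hours per doubling, slightly longer than on Matrigel.

6. Assess identity independently of arrangement. Require Oct3/4 and Nanog expression, three-germ-layer potential and renewed colony formation on Matrigel without inhibitor.

The prediction has support from only one laboratory, with qualitative attachment evidence and no reported karyotypes. We will therefore count attached and floating fractions and check the karyotype ourselves. Conclusions will not extend to induced pluripotent cells, dense seeding, agitation, brief dosing or ultra-low-attachment coatings.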